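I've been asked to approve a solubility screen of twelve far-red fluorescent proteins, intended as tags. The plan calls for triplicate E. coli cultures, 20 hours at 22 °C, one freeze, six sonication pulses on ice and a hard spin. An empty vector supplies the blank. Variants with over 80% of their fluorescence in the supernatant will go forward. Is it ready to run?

What bothers me is that passing requires only a failure to sediment. When two processes give the same outcome, crediting it all to one inflates that one. I remember this from polymer testing, where carbon vanishing from solution is booked as eaten by microbes, although part probably clings to sludge and glass.

My two processes would be dissolving and being broken up. A fluorescent protein can aggregate and still shine, and sonication can send those aggregates into the supernatant, probably as particles too fine to pellet. The empty vector makes no such particles, so subtracting it won't help. We might pass bad tags and spend weeks cloning them.

I'll ask for mild detergent extraction in place of the pulses. Each gram of cells gets 4 mL of B-PER and 15 minutes of gentle rocking, then 10 minutes above 20,000 × g. We'll bring pellets to the supernatant volume and rank by the proportion of fluorescence extracted, with mEGFP added to confirm lysis. Not every lab sees this bias, so we'll split a few cultures and sonicate half. If mEGFP extracts fully either way, I'll suspect aggregation wherever only the sonicated half does well.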